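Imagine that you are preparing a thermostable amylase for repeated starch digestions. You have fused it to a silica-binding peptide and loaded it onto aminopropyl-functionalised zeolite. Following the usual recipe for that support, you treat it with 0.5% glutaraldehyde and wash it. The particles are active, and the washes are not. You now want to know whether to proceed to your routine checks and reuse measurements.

A hasty verdict would reject this batch and demand 10% glutaraldehyde, risking activity and causing clumps for no demonstrated benefit. Remember when that much is needed. On bare zeolite, the peptide holds reversibly and the surface has no amines for the reagent to react with. The proteins must then be tied into a network with their neighbours, and a short, cold treatment at 0.5% can leave much of the enzyme free to leach.

Now look at our support. It carries aminopropyl groups, so glutaraldehyde can join an enzyme directly to the surface. Even a molecule with no neighbours can be anchored, and the reason for the high dose has gone.

So carry on with your usual recipe. Confirm retention as you would for any new preparation, by applying an eluent that strips an untreated control and assaying both liquid and solid. Then follow starch digestion over repeated cycles, keeping that control alongside. If you later want to refine the dose, titrate it on this support, because a figure for bare zeolite does not transfer.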